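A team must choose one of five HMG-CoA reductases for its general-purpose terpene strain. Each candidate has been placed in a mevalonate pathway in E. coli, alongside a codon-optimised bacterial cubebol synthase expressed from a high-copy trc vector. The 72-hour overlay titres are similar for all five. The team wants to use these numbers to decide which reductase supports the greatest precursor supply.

Titre accumulates from the last reaction. Let E be active synthase concentration and F be farnesyl diphosphate concentration. Product forms at v = kcat × E × F/(Km + F). Ignoring growth and other sinks, dF/dt = supply − v.

When supply exceeds v, F rises and v approaches its ceiling, kcat × E. Rising F also inhibits mevalonate kinase, pulling supply down towards that ceiling. Good and mediocre reductases can therefore yield the same titre. A codon-optimised gene under trc can leave E this low.

It follows that E should be raised before ranking supply. Express the synthase alone from T7 on a ColE1-type plasmid, in a DE3 host that provides the polymerase. Keep each candidate pathway moderate, under lacUV5 on p15A. Simply adding IPTG induces both sides of the balance.

The gain may be threefold or slight, because folding and kcat differ between enzymes, and the mechanism is plausible but unproven. Check against trc in the same host for more soluble enzyme, lower F and higher titre. Rank the reductases once F no longer builds up.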